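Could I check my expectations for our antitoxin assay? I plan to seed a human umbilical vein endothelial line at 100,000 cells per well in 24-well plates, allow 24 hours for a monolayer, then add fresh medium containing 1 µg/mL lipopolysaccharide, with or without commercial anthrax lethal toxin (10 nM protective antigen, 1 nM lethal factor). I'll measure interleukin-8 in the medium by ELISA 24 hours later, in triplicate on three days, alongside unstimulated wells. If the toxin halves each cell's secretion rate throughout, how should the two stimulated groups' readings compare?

I start with what the ELISA measures, which is the interleukin-8 that has accumulated since the medium change. Fresh medium removes what was secreted while the monolayer formed, so both stimulated groups begin near zero. Interleukin-8 is fairly stable in culture medium, and any uptake or binding by the cells should be roughly proportional to its concentration. With equal cell numbers, half the rate throughout therefore gives about half the final concentration, even if secretion rises and falls during the day.

I do wonder whether the toxin could also kill cells, lowering the reading for a second reason. It disrupts MAP kinase signalling, which supports endothelial survival, so some loss is plausible. However, the rapid lysis seen in susceptible mouse macrophages is not how human endothelial cells respond. Their injury tends to develop over a day or more, and an established monolayer has little growth for the toxin to arrest. As a rough illustration, losing 10 to 20% of the cells steadily over 24 hours would reduce the average number secreting by only 5 to 10%, moving the ratio from 0.50 to about 0.45 to 0.48. To reach a quarter, half the cells would have to be missing on average across the incubation, which I think unlikely. A viability reading on the same wells at harvest would confirm this.

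I also consider whether the ELISA could flatten the difference. Stimulated endothelial cells can produce nanograms to tens of nanograms per millilitre, above many standard curves, but routine dilution takes care of that.

So I expect the lipopolysaccharide plus toxin wells to read about half as much as the wells with lipopolysaccharide alone, and probably still well above the unstimulated wells. That ratio applies to the raw concentrations. If you subtract the unstimulated value from both, it will fall somewhat below half, because basal secretion has been halved too.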